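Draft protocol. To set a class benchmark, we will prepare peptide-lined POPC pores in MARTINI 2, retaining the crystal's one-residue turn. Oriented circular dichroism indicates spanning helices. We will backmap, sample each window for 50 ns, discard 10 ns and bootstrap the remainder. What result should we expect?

Comments. Resampling one preparation leaves out the uncertainty in how it was prepared. Similarly, a drug can convincingly slow aging in one mouse cohort and not the next, probably because fitted parameters offset each other as husbandry changes.

Here every resample inherits the turn, which can trap U-shaped peptides that survive backmapping. Expect narrow intervals around a cost that may be tens of kJ/mol too high, making a misleading answer key. Findings elsewhere are mixed, so verify this for your peptide.

1. Assign all residues as helical, following the dichroism.
2. Repeat the whole preparation for three replicas.
3. Count U-shaped and spanning peptides before and after backmapping.
4. If time permits, run the original assignment as a separate comparison.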